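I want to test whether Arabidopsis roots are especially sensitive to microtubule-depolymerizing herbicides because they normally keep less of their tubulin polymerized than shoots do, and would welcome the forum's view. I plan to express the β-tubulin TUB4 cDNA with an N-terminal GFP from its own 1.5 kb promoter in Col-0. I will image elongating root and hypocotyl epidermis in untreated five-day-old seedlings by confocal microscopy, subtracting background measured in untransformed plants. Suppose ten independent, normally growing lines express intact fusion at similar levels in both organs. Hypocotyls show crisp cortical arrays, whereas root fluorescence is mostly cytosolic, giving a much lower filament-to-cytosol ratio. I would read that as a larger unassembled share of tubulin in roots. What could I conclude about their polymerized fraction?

Let's start with what could put that haze in the roots. Free GFP would, but your fusion is intact. Autofluorescence is covered by the untransformed plants, and ten independent lines dispose of an insertion effect. Similar expression also argues against simply making much more fusion in roots.

So suppose the haze really is unassembled GFP-TUB4. To get from there to unassembled tubulin generally, the tagged protein has to enter microtubules as readily, relative to native tubulin, in both organs. What would ensure that? It must fold, pair with α-tubulin and compete with the other β-tubulins, all while carrying a tag half its own size. Roots and hypocotyls needn't have the same isotype mixture, folding capacity or supply of partners. The native promoter doesn't equalize those, and a full-length band doesn't show that the protein has formed a working dimer. The fusion could thus be largely excluded from perfectly ordinary root microtubules.

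Does normal growth help? Not much, because Col-0 still has all its own tubulin genes, which could build the arrays while the fusion sits idle. In fact, normally elongating roots need well-organized cortical arrays, so seeing mostly haze makes me suspect that you would be failing to label them. Crisp hypocotyl arrays show that the fusion can assemble there, but they can't vouch for roots. And all ten lines would share any such bias.

There's an optical problem too. Hypocotyl cells have a thin layer of cytoplasm against a large vacuole, whereas young elongating root cells have more cytoplasm to fill the confocal section. That could lower filament contrast without any change in assembly. Better imaging might reduce this effect, but it wouldn't tell us whether the fusion follows native tubulin.

Your hypothesis could still be right, then, but this result would show only that GFP-TUB4 labels arrays less distinctly in roots. It wouldn't establish their polymerized fraction or explain their herbicide sensitivity. I'd measure endogenous tubulin in untransformed roots and hypocotyls instead, separating soluble from polymerized pools in a microtubule-stabilizing buffer and immunoblotting both. Since extraction can itself shift the balance, include oryzalin-treated and taxol-treated samples of each organ to check that the assay tracks assembly, and base the comparison on that measurement.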